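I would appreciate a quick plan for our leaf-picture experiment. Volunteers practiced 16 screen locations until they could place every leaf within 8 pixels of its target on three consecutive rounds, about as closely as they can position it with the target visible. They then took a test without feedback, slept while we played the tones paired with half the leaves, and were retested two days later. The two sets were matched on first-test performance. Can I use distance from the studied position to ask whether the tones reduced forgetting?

Placements like these reflect the position a person learned, plus forgetting and hand noise. When training accepts large misses, the learned position can sit well off target, and stabilization is then better measured from the person's own pre-cue placement. Your volunteers trained to the limit of their pointing precision, so the learned and studied positions practically coincide.

Go ahead with distance from the studied position. Subtract baseline error from delayed error for each leaf, average by condition within volunteers, and run a paired test. A smaller increase for cued leaves indicates less forgetting.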